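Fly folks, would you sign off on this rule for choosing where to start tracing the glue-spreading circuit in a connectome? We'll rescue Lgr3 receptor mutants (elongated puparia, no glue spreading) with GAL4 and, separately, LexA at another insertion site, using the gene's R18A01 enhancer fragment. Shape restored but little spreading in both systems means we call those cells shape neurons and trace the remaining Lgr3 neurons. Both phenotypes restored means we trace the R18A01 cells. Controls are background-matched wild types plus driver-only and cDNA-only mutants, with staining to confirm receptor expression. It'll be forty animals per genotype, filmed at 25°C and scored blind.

The two branches of your rule rest on different kinds of evidence. If shape and spreading both return, receptor expression in R18A01 cells is sufficient, and they are a sensible place to start tracing. The cDNA-only mutants cover leaky expression, and the driver-only mutants cover rescue by the driver itself. Forty animals scored blind at a fixed temperature should readily reveal a substantial recovery.

The other branch sends you away from those cells because a behaviour failed to return, which assumes that the rescue constructs permit spreading. Restored shape and staining show that functional receptor is made. Using LexA at another site makes an insertion effect or a GAL4-specific problem unlikely. However, both systems share the R18A01 fragment and both drive the receptor outside its normal control. An extra copy of the enhancer could compete for regulatory factors, or excess activator or receptor could disturb those neurons. Either might disrupt a coordinated motor sequence while allowing shape to recover, and the two systems would then agree for the wrong reason.

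That is only a risk, but none of your controls can reveal it. The driver-only and cDNA-only mutants already fail to spread, so they cannot get worse, and the wild types lack the constructs. Testing it takes a couple of extra genotypes, whereas tracing the wrong neurons could take months.

I would sign off with one addition: film animals carrying each driver plus its cDNA in a background with functional Lgr3, alongside the rescues. If they spread normally, a shape-only rescue justifies starting with the remaining Lgr3 neurons, although spreading could still need both populations. If they spread poorly in both systems, the failed rescue is uninformative, so keep the R18A01 cells as candidates and repeat the rescue with a different enhancer covering them before choosing. If only one system interferes, rely on the other. A rescue of both phenotypes can go straight to tracing as planned.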